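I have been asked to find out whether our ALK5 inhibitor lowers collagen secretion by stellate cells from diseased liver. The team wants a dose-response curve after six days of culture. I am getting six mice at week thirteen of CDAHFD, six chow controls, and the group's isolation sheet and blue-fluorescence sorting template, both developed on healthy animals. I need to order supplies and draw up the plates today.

My curve depends on six days of clean culture, and the sheet's record in healthy mice cannot promise that. These livers probably harbour gut bacteria. I could work flawlessly and lose every diet plate, or mistake a response to bacteria for disease biology.

I will leave only the EGTA perfusate unsupplemented. Enzyme mix, washes, gradient, staining buffer and sorting buffer all get 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Antibiotics stay in the medium because I cannot assume sterility. I don't know their effect on collagen output, so chow and vehicle groups get identical exposure.

One mouse from each group goes first, with a buffer-only well, and I will look every morning. The gut explanation is unproven, so I will freeze liver for 16S qPCR in case only diet wells show growth.

For digestion I need 50 mL per mouse of 375 U/mL collagenase I with 2 U/mL dispase, delivered at 6 mL/min. After mincing come 25 minutes at 37°C, 15 minutes at 600 g, fat removal, a PBS wash and Nycodenz. Washing in Gey's could cost me cells.

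Which cells will the curve describe? I cannot equate fibrosis with lost droplets, since around a third of this fraction should be large, droplet-laden and green under 488 nm light. The blue template could pool them with quiescent cells. I will gate them separately against chow and order no green antibodies. They damage easily, so I want the 100 µm nozzle, 25 psi and medium side scatter on a linear 561 nm display. I will inspect trial gates for distinct droplets and reject opaque cells.

I will finish within the day and plate from hand counts, budgeting roughly a quarter of a million cells per liver, a fifth of them dead. Before reporting a stellate response, I need a desmin, CD45 and F4/80 co-stain, since macrophages remain possible.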